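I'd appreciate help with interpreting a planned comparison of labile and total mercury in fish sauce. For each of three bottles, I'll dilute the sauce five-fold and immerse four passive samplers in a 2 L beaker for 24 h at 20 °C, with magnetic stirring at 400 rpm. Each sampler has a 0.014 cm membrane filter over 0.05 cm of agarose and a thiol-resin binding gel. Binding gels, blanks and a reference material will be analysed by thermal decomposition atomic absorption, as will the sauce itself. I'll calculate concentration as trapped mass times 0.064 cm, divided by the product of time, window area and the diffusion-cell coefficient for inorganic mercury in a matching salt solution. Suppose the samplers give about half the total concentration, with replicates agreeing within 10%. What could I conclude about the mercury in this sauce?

Your calculation omits the unstirred liquid layer at the sampler's face, which lowers uptake. To explain a twofold shortfall, however, it would have to be about as thick as the filter and gel together, 0.064 cm. With brisk stirring it is roughly 0.02 cm, which would lower the result by about a quarter. In standard samplers, sideways diffusion beyond the window's edge offsets much of that, so the remaining bias is far too small to account for your result.

The gap is also well beyond your replicate scatter, and your coefficient already allows for the salt. That leaves the form of the mercury. Fish sauce is rich in peptides and other ligands, whose mercury complexes can diffuse more slowly or fail to release the metal to the resin.

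With both measurements on the same dilution basis, you could conclude that operationally labile mercury is about half the total under these conditions. A substantial share is therefore in forms less mobile or less readily captured than simple inorganic mercury, most plausibly organic complexes.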